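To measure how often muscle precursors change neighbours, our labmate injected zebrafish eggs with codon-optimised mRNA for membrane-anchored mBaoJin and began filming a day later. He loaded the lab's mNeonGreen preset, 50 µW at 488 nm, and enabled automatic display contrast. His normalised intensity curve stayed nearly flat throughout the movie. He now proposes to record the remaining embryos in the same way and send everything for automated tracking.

He should check the raw signal before recording more. Automatic contrast and a normalised curve both conceal a weak starting image, and missed boundaries can masquerade as neighbour exchanges. The flat curve also flatters mBaoJin, because it was not acquired at matched signal.

At this stage and with this type of construct, mBaoJin is fainter than mNeonGreen. StayGold-E138D is about half as bright, and even mStayGold just keeps pace. They excel at surviving illumination, but powers inferred from purified protein can be half of what is needed, even with an allowance for error.

There is no dependable fixed correction for mBaoJin. He should deliver each green mRNA with about 40 pg of equally tagged mScarlet3 mRNA, using 40 pg of green too. From about 20 embryos per construct, three identically acquired fields each, he should compute per-embryo green/red after laser-off subtraction. With B as the mBaoJin mean over the mNeonGreen mean, his power below saturation is 50 µW/B. He can then confirm raw image quality, repeat the bleaching check at that power and start tracking.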